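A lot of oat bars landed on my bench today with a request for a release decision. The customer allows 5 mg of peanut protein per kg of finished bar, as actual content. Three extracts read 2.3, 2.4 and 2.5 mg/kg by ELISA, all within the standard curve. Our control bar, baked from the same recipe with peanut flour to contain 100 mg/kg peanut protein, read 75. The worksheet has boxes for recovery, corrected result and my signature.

The worksheet would give 2.4/0.75 = 3.2 mg/kg, a pass. But that borrows a recovery from twenty times the limit. For egg in cookies, recovery can slide from about 80% at high levels to about 40% at a few mg/kg. That knowledge rests on one kit and recipe, with no established cause, so I need my own figures for peanut. Tight triplicates can't reveal a bias they all share, and the kit's standards were never baked in a bar.

What recovery would make this lot fail? Anything below 2.4/5 = 48%. That is plausible, so the lot goes on hold while I do the following.

1. I'll bake a blank and bars at about 2.5, 5, 10 and 25 mg/kg, adding peanut flour before baking as a diluted premix so that it spreads evenly.
2. I'll calculate each true concentration as mg of peanut protein added divided by kg of finished bars, which allows for water lost in the oven.
3. I'll extract each level several times alongside the lot and divide each mean reading by its true concentration. One factor is acceptable only over a range where those recoveries are flat.
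4. Otherwise I'll take the references whose readings y1 and y2 bracket the lot's reading y, with true contents c1 and c2, and calculate c1 + (y − y1)(c2 − c1)/(y2 − y1). If the 5 and 10 mg/kg bars were to read 2.0 and 5.0, the lot would contain about 5.7 mg/kg and fail. I won't extrapolate below the lowest reference.
5. I'll check the curve with an independently prepared 5 mg/kg bar, and sign only if the lot reads below it by more than the measurement uncertainty.

Routine LC-MS/MS may be too insensitive to settle this, so I'm booking the oven.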